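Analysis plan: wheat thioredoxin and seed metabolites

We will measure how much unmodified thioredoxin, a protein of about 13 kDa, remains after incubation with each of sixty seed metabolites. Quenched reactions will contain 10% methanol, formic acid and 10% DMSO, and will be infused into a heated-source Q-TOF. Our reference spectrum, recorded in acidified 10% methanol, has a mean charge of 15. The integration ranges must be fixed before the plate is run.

Integration ranges will be defined on a vehicle control containing 10% DMSO. The reference spectrum is unsuitable because this much DMSO can lower charge despite acid unfolding and despite the solvent's low volatility. Inherited ranges could therefore sit on the weak edge of the envelope.

For planning, we will assume 0.85–0.9 times the reference mean, or roughly 13. Reports of this effect are mixed and may not apply to thioredoxin, so the control will decide the matter.

We will record its entire envelope under production source conditions and report Σ(zI)/ΣI, with I the intensity of charge z. We will adopt the three consecutive states with the highest combined intensity, provided they include the tallest peak and moving the set one charge up or down brings no gain. Each range will be centred on M/z + 1.007, using the protein's average mass.

All wells will be held at 10% DMSO. After flushing, we will repeat the DMSO-free reference. If its envelope has not returned to its original position, we will suspect carryover and flush again.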